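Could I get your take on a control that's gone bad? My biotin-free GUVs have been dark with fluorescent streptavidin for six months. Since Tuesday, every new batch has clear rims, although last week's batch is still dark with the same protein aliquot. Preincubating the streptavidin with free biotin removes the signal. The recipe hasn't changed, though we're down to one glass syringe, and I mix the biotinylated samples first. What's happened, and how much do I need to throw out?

You're almost certainly carrying biotinylated lipid over in the shared syringe. Competition by free biotin shows that streptavidin is using its binding pocket, and last week's dark batch clears the protein. Binding is tight enough that traces surviving a few chloroform rinses can give clear rims.

How much to discard depends on where that needle has been. If it entered your stock vials after touching biotin lipid, those may now be contaminated, and a new syringe alone won't fix things. The same goes for any chloroform bottle you rinsed from.

Throw out the biotin-free mixes, films and GUVs made since Tuesday, along with the working chloroform and any cheap lipid aliquots the syringe entered. Keep the streptavidin, buffers, unopened lipids and last week's batch, which is your reference negative. Quarantine expensive opened stocks until tested. The biotin lipid stock is probably fine, as are the biotinylated GUVs for qualitative work, but repeat experiments that relied on the affected controls or an exact biotin density.

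To test the stocks, use a new syringe or disposable glass capillaries, fresh chloroform and clean vials and growth surfaces. Make one blank batch from unopened lipid and another from the quarantined stocks, then image both beside last week's at identical settings. If both are dark, the stocks can stay. If only the quarantined batch glows, replace those stocks or test them individually. If both glow, look for carryover on other shared equipment, such as slides, electrodes or spacers.

From now on, label the old syringe for biotin only, since it's hard to prove it clean, and reserve the new one for biotin-free stocks. Prepare blanks first, add biotin lipid last, and pour rinse solvent into a separate vial. Remember to keep the syringes separate when spreading films too. Small working aliquots will limit any future slip to one vial.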